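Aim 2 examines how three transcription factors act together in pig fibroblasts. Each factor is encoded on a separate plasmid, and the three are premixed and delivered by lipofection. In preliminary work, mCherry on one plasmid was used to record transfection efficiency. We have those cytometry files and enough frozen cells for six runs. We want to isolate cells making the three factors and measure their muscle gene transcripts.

**Population definition.** Cells will qualify only if they show a separate reporter for every plasmid. Selecting on mCherry would admit cells lacking a factor and dilute the combined response, because abundant DNA uptake does not ensure expression of each construct.

**Gating.** We will add distinguishable reporters to the two unmarked plasmids. Single-plasmid transfections will supply compensation, and each threshold will come from cells given the other two plasmids. Live singlets exceeding all three thresholds will be collected and rechecked for purity. Any-positive and triple-positive fractions will be reported separately.

**Cell numbers.** We provisionally expect about half of expressing cells to be triple-positive. That expectation has thin support from a different cell type, so a pilot will measure it. The pilot will compare fixed total DNA with a full dose of each plasmid for yield, geometric mean intensity and toxicity, although extra DNA is unlikely to help. Input will equal the required cell number divided by the triple-positive fraction, plus an allowance for losses.

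**Comparison.** Transcripts will be measured in complete, partial and negative populations.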